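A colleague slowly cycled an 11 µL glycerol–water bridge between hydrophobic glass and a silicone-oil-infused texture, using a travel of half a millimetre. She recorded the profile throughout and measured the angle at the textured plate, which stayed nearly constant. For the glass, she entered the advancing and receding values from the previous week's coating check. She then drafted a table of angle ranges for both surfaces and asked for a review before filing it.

The table could understate the glass's angle range by about half. Oil can creep across the bridge and form a pinning ridge instead of lubricating the glass. The infused end then does nearly all the sliding, while the glass changes angle without reaching plateaus. She should remeasure angle and radius at both ends against height and report the whole loop. Because the ridge may be invisible and is only inferred, she should confirm transfer with dye and check whether oil contact widens the range during sessile drop volume cycling.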